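Cutting the links between voxels at the edge of the cortex leaves a brain-image smoother fewer values to average. If the accuracy score penalises smoothing, this method beats an ordinary blur just by doing less, and its anatomical knowledge is wrongly praised.

A wide stance in a mouse with spinal compression is scored as weakness. Stronger animals can stand wider, however, probably because they hurt more. Each score answers partly to something it was never meant to measure.

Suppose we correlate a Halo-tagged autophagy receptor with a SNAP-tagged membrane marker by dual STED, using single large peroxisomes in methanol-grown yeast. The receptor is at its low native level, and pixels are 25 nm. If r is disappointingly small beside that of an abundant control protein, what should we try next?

Abundance may be our hidden contributor, like averaging and perhaps pain above. The receptor's profile probably consists largely of chance detections, which favours the control and could make a real association look absent. A protein can be seen by STED yet be too sparse there to correlate, so rebuild the strain:

1. Replace SNAP on the marker with the more densely labelling Halo, and use silicon rhodamine for STED.
2. Fuse the receptor to GFP and record it confocally beforehand.
3. Check registration, and confirm in a pilot that the GFP profiles are reproducible.
4. Trace the STED contour, sample both channels, and compare r with values from circularly shifted profiles.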